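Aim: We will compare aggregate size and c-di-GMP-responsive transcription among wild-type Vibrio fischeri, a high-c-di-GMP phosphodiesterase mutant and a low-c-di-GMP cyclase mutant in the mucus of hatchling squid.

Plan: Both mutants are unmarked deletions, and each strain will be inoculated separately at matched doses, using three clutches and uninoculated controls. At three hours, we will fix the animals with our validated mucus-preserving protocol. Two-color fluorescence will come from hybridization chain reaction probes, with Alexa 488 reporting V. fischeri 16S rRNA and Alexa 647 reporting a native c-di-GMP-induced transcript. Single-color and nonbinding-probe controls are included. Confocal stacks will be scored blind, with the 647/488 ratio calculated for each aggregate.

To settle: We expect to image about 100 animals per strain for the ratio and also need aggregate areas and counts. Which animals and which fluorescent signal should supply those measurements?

The stacks we collect for the ratio already contain the areas and counts, because we have to outline each aggregate before calculating its 647/488 value. A separate cohort would help if fixation stripped away the mucus, but our protocol is validated to preserve it. Extra animals would therefore cost hatchlings while losing the pairing of size and transcription within each aggregate.

The choice of channel matters more. We expect the 647 signal to follow c-di-GMP, so outlining with it, or with a merged image, would risk enlarging aggregates of the phosphodiesterase mutant and shrinking or missing those of the cyclase mutant. We could produce the predicted size difference from brightness alone.

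The 488 signal identifies the bacteria without relying on that transcript. It is not a fixed label per cell, since ribosome content changes with growth state, and a matrix-rich aggregate may admit probes less readily. Those effects could shift intensity, which bears on how we interpret the ratio. However, 16S rRNA is abundant and the signal is amplified, so we expect even fairly dim cells to remain detectable, which is all an outline requires. Our uninoculated and nonbinding-probe controls will show how much green background comes from squid tissue or hairpins caught in mucus, and the single-color controls cover bleed-through. Because the strains are inoculated separately, the probe does not need to tell them apart.

Counts do differ from ratios in which animals contribute. A hatchling with no aggregates gives no ratio, but it gives a real count of zero. Dropping it would flatter whichever strain aggregates least, plausibly the cyclase mutant.

We can be confident in taking areas and counts from the same roughly 100 animals per strain, using the Alexa 488 channel alone and keeping animals with no aggregates in the counts. We will draw the outlines blind with one background-based threshold rule, then use those same outlines for the ratio.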